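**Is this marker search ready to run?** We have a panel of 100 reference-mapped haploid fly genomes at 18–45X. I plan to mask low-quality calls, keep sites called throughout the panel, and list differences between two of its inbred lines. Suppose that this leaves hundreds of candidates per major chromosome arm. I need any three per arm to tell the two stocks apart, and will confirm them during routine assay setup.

**Best answer.** You are keeping only the easily scored part of a dataset, which causes trouble when that part must represent the rest. Variable sites fail calling most often, so your filter may well discard most variation and favour reference-like sequence. A diversity estimate would come out low. For that job, you would allow missing calls, select genomes beyond the depth at which distance plateaus, and depth-match the others.

But you need any three differences per arm, and will have hundreds to choose from. Removing other sites cannot change the bases at a surviving one, and you are making no claim about how different the stocks are overall. An unrepresentative marker identifies a stock perfectly well.

Run it as written, pick three convenient candidates on each arm, and set up your assays as planned.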